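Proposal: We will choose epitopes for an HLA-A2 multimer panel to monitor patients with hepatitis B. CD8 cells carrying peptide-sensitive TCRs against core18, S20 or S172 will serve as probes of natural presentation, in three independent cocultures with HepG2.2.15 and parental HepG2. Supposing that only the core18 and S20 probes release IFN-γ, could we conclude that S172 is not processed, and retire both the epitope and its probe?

Review: This inference moves from one cultured line to antigen-bearing cells in general. Yet a response needs enough of the specific fragment, on that cell, for that receptor. A negative can't distinguish a fragment that is never made from one that is merely too sparse, and successes with neighbouring fragments don't resolve the matter.

Here the conclusion would remove a real epitope from your panel. S172 TCRs that miss HepG2.2.15 can recognize S-transfected HeLa, and at least one kills infected HepaRG, when those cells carry HLA-A2. Killing of HepG2-SML, which makes more envelope, suggests low antigen plus modest avidity, although the evidence is slight and a background effect remains possible.

You could report only that this probe didn't detect S172 on this line. Retire neither on that basis. Write HepG2-SML and HLA-A2-positive HeLa expressing full-length, epitope-matched S into the initial design, with antigen-negative partners, and measure both killing and IFN-γ. A specific response on either would show that the epitope can be processed and the probe works. Confirm on infected liver cells, and state that presentation in patients' hepatocytes remains unproven.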